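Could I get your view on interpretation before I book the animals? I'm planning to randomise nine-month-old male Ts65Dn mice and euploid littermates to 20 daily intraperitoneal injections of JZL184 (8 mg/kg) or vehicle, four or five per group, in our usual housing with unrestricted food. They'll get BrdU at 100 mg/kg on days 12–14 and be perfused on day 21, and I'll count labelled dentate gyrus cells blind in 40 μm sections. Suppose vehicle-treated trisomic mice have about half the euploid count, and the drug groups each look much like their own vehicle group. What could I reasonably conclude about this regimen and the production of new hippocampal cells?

Let me start with what the count measures. You label on days 12–14 and perfuse seven to nine days later, so it reflects proliferation together with early survival. BrdU alone doesn't identify neurons, but it suits a question about new cells. Half the euploid count in the vehicle-treated trisomic mice is a substantial deficit, leaving plenty of room to see an improvement.

I do wonder about body mass, since JZL184 raises 2-arachidonoylglycerol, which influences feeding and metabolism. Would that change the reading? To hide a rescue, a weight change would have to suppress cell production by just about as much as the drug increased it, while also leaving the euploid count unchanged. That seems unlikely in freely fed mice. More to the point, you're randomising treatment, so any weight change the drug causes is part of the regimen's effect. It might bear on mechanism, but the regimen would still have failed to raise the count. The vehicle groups also share the stress of daily injections.

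How large an effect could you see? Full rescue would mean doubling the trisomic count. If animals vary by roughly 20–30%, four or five per group should usually reveal that, whereas a gain of a fifth could easily be missed. I'd report the drug-minus-vehicle difference with its confidence interval for each genotype.

So you could reasonably conclude that nine-month-old male Ts65Dn mice have about half as many newly generated dentate gyrus cells surviving at this interval, and that 20 days of JZL184 at 8 mg/kg produced no detectable change in either genotype. A modest effect remains possible, but this regimen did not restore the trisomic deficit.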